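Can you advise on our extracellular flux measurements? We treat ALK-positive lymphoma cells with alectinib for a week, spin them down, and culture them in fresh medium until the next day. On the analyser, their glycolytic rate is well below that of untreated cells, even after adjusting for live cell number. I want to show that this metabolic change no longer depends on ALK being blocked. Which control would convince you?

Most people would add another wash and check phospho-ERK. Neither shows that ALK has restarted: suppression can outlast drug removal, and other pathways can activate ERK. Your low glycolysis could still be a direct effect of inhibition.

Lyse matched wells at the time of the flux run and compare phospho-ALK, divided by total ALK, in washed, untreated and continuously dosed cells. I would be convinced if that ratio returned to about the untreated level while glycolysis stayed low. If it remains suppressed, repeat both measurements on later days and withhold the claim meanwhile.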